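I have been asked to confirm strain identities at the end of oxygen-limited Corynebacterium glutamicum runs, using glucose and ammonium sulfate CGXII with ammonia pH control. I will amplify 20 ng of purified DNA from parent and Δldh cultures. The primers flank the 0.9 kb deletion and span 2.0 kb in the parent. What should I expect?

A failed reaction mimicking a deletion is the familiar worry, but flanking primers give a band from either allele. I do pause over the sparse medium, since underfeeding can make a strain look inherently feeble. Without urea, Δldh may reach only half its parent's biomass, while with urea it grows about equally well, for reasons still unproven. That would matter if I were ranking producers or blaming redox balance.

It may well happen in these runs, but I am measuring the distance between two primer sites, using a fixed amount of DNA. Nutrition cannot change that distance. I'll leave the medium alone, run the usual PCR with a no-template control, and expect 2.0 kb from the parent and 1.1 kb from the mutant.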